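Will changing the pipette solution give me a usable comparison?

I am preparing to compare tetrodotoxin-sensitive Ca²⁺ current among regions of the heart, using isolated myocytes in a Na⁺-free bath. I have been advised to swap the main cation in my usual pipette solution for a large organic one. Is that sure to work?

Yes, for mouse left ventricular apex at room temperature, where impermeant N-methyl-D-glucamine (NMDG⁺) brings out the inward current. Without the swap, pipette Cs⁺ or K⁺ exits through Na⁺ channels and remains in the tetrodotoxin-subtracted trace. Cs⁺ makes the apical Ca²⁺ current look absent.

Other mouse ventricular regions and human left ventricle also produce outward current, although the fix is not established there. Replace Cs⁺ with 150 mM NMDG⁺, exclude Na⁺, Cs⁺ and K⁺ from the bath, and use that one pair of solutions for every region you compare.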